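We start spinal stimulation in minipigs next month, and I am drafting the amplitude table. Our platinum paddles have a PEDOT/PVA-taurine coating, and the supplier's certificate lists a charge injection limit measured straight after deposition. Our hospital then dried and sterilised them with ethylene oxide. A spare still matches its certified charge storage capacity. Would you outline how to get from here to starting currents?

Build the table from new pulse measurements. The hospital's processing has probably reduced the certified limit, and matching storage capacity cannot rule that out. The size of the drop is poorly established.

Rehydrate sterilised, aerated paddles completely in buffered saline. Ramp up charge-balanced biphasic pulses at your intended width until the cathodic phase ends at −0.6 V versus Ag/AgCl, after subtracting access voltage. Your baseline is that current times phase width over geometric area. Keep planned amplitudes below that current, and verify polarisation once implanted, because tissue limits differ.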